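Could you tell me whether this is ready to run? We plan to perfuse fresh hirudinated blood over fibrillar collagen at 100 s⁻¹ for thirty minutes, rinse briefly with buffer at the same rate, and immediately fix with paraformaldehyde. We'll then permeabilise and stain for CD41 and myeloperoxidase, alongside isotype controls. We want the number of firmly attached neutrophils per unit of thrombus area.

Many people would worry about stripping cells off, but buffer is less viscous than blood, so at the same flow rate it pulls on them less than the blood did.

The step I paused over is the exchange of fluid before the readout. Where an activity relies on a continually replenished cue, removing the supply changes what you go on to observe. Living neutrophils tracked after blood washout are slower and no longer head upstream, probably because thrombi that have stopped growing stop laying a chemical trail.

That error requires a period of migration in the washed chamber, and you fix immediately. All the recruitment that you count will have taken place during thirty minutes of flowing blood. This is endpoint staining, for which washing is appropriate.

Go ahead as written. Finish the perfusion, rinse until the red cells have cleared, and fix straight away. After permeabilising and staining, set your thresholds against the isotype controls, count the myeloperoxidase-positive cells with neutrophil morphology, and divide by the CD41-positive area in each field.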